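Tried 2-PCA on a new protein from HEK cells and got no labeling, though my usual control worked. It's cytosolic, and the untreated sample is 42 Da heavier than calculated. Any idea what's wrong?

Your protein is almost certainly N-terminally acetylated. That adds 42 Da, is very common on cytosolic human proteins, and blocks the free alpha-amine that 2-PCA needs. More reagent or time won't help, and there is no practical way to remove the acetyl group.

To confirm, digest a little and look for the acetylated N-terminal peptide by LC-MS/MS, searching with and without the initiator methionine. Your options, in my order of preference, are these:

1. Add a cleavable N-terminal tag to expose a fresh amine after purification. TEV protease leaves a suitable glycine or serine. Avoid the standard 3C site, since it leaves proline at position two, which prevents the cyclization.
2. Express it in E. coli if it folds there and needs no mammalian modifications. A SUMO fusion cleaved with Ulp1 gives a defined terminus.
3. If you must use this batch, try a maleimide on an exposed cysteine, or an NHS ester if mixed labeling sites are acceptable.

With the new material, check the intact mass, then start with 10 to 50 µM protein and 10 mM 2-PCA in phosphate at pH 7.5, overnight at 37 °C, or at room temperature if it is fragile. Yield, selectivity and stability vary with the protein and reagent, so compare a few N-terminal reagents on small aliquots before scaling up. If double labeling survives dialysis, even the singly labeled fraction may be modified elsewhere, so map it or change reagent.

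While recloning, add a few flexible residues after the cleavage site, which helps both cutting and labeling.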